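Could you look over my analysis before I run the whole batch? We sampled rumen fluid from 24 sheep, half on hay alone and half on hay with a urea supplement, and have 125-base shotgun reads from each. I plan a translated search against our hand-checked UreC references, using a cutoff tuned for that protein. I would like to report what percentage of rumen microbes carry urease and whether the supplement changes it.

Search for ureA and ureB as well. Short fragments of other proteins can pass even a tuned cutoff, so ureC alone could be severalfold too high or reverse the diet effect. For each gene, divide hits by gene length and copies per carrier, then by the mean length-normalized count of universal single-copy genes. Report a urease percentage once all three give similar values, match the same lineages and respond alike to the supplement. If they keep disagreeing, show all three, provisionally favor the lower, taxonomically plausible values, and claim no diet effect unless all share it.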